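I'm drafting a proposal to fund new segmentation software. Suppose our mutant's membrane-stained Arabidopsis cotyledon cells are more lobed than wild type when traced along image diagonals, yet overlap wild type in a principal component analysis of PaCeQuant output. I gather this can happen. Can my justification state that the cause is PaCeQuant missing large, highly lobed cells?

Only as a candidate explanation. PaCeQuant often reports smaller, less lobed cells, and that overlap does occur. Yet diagonal selection or tracing differences could also produce the gap, with the component plot swamping a modest shift. Hand-outline every complete cell in a few images per genotype, then look for missing, split or reshaped counterparts in the automated set. Analyze both sets identically, including separate tests of circularity (4π × area / perimeter²) and solidity (area / convex hull area). For now, describe the discrepancy and make the purchase conditional on that check.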